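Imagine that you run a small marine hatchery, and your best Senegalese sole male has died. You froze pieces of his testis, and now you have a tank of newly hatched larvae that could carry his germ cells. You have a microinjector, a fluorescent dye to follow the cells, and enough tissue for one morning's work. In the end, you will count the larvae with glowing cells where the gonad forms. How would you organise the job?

Most of you would inject as early as possible, before the immune system matures. That choice could cost you more than half your positive fish. In this species, you should wait for metamorphosis to begin. Roughly one recipient in four then takes up the cells, whereas you should expect one in ten or fewer if you go much earlier or later. Perhaps the gonad is welcoming for only a short time, although that explanation is unproven.

So which morning do you book? At 22 °C, book the tenth day after hatching. Cooler water means a later date, which your hatchery records should help you predict. Failing those, divide 220 by the temperature in degrees Celsius, and treat the answer as an untested guess.

Then let the animals confirm it. Look every day for larvae about 5.2 mm long that are just beginning to transform. An eye starting to move is fine, but a fully settled fish is too old. We know the peak only approximately, so try neighbouring days whenever you have cells to spare.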